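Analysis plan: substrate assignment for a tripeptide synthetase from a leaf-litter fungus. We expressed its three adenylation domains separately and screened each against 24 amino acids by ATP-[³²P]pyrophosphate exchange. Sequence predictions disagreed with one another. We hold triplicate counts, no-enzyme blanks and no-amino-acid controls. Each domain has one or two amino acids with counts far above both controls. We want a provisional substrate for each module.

We will assign substrates directly from the exchange counts. A second screen would be needed if a domain were silent across the panel, because label enters ATP only when adenylation runs backwards, and a working domain may barely do so. Hydroxylamine trapping, which needs only the forward reaction, would then come before any construct redesign. All three of our domains exchange clearly, so trapping is unnecessary.

For each amino acid, we will average the replicates and subtract the matching no-enzyme blank. Relative activity will be calculated within each domain as 100 × net signal / highest net signal. The strongest substrate that clearly exceeds the no-amino-acid control will become the provisional assignment.

These endpoint values provide rankings only, so we will not use them to compare catalytic efficiency between domains. Where two candidates lie close together, we will measure initial rates. Finally, we will compare the assignments with the composition of the tripeptide and confirm loading by intact mass, using constructs that include the cognate phosphopantetheinylated thiolation domains.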